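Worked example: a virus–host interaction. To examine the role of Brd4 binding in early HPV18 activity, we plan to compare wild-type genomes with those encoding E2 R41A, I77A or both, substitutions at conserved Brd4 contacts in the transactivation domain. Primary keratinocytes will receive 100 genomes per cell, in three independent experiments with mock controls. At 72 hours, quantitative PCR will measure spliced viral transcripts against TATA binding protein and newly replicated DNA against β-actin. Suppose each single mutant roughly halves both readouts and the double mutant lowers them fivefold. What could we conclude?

Spliced transcripts require expression in cells, so input DNA should not mimic them. Likewise, an assay selective for replicated DNA, typically through DpnI digestion, largely excludes input. If these contacts were dispensable and E2 otherwise intact, the mutants should resemble wild type.

A shortage of E2 could also lower both signals, but each substitution would need to deplete it appreciably. These are exposed contact residues, and the equivalent alanine substitutions in other papillomavirus E2 proteins generally preserve folding and E1 binding. Destabilization is therefore a less likely explanation, although an expression check would be useful.

The readouts are also coupled. Fewer genomes provide fewer transcription templates, while fewer transcripts provide less E1 and E2 for replication. Host reference genes do not correct for this, and either route could produce the whole parallel decline. That limits the mechanism that can be assigned without undermining the defect.

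The result would show that both residues support early HPV18 transcript accumulation and replication, most plausibly through E2 binding to Brd4. The fivefold reduction is close to the fourfold expected from two independent halvings, so it does not establish synergy. Identifying a direct transcriptional role would require repeating the comparison in a replication-defective E1 background.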